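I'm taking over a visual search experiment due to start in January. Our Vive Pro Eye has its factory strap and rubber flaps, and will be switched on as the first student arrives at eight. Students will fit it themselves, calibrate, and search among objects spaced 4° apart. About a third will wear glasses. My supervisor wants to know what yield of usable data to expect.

What catches my attention is that nobody controls the state of the optics at the moment of use. Bendable parts end up wherever the user's belongings push them, and cold surfaces collect moisture near skin. Either can interrupt a sensor's light, and when the same people keep being affected, it looks like a fixed limit of the instrument.

For us, those people will be the students with glasses, particularly in the first slot. As planned, I'd expect a disproportionate loss of them, and any yield estimated that way would probably be too gloomy. I can't put a number on the difference.

On this headset, frames tend to sweep the bottom flaps up against the lenses and over the infrared illuminators, sometimes without spoiling the picture. That and fog are the probable fixable causes. I'll switch on early and, since there's no established warm-up time, check that glasses and headset lenses stay clear when worn. I'll hold the flaps down at every fitting, and answer any failure by removing, checking and refitting.

With that routine I expect most wearers to calibrate, but to give less accurate and precise data. Something like one trial in twenty may be off by 5° or more, enough to land on the wrong object. I'll pilot with glasses wearers and widen the spacing as needed before promising a yield.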